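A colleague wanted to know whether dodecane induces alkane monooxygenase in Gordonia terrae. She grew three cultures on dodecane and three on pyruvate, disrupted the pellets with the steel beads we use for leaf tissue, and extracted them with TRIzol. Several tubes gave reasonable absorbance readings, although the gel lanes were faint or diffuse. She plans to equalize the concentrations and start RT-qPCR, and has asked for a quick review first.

Faint, diffuse lanes arise because steel beads open waxy Gordonia cells unreliably and probably shear the RNA that escapes. Equalizing concentrations cannot repair that damage. She should harvest again and give each drained 10 mg pellet an hour at 37 °C in 100 µL of detergent-free lysozyme at 40 mg/mL. At this strength, the enzyme works despite the mycolic acids. She must also swap TRIzol, which remains unreliable after digestion, for a silica column kit. Nearly every preparation should then be intact, which she can confirm by looking for sharp ribosomal bands.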